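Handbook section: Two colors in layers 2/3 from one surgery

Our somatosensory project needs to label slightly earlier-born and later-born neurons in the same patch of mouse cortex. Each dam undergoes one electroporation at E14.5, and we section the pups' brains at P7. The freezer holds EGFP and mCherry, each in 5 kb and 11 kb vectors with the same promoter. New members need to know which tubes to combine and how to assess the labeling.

1. Combine 5 kb EGFP with 11 kb mCherry. Smaller DNA seems to penetrate farther, reaching older cells leaving the ventricle. Larger DNA mainly enters ventricular surface cells, whose later-born progeny settle superficially. Expect double-labeled neurons above a green-only fringe, although dilution would predict red cells lying deepest.
2. Check both stocks uncut on a gel and keep them cold, because relaxed DNA may penetrate less.
3. Use 1.0 µg/µL EGFP and 2.2 µg/µL mCherry. This matches molarity, stays below 4 µg/µL in total, and preserves the mobility difference.
4. Measure each soma's distance from the pia and compare populations within brains, because embryo age and field strength vary. Treat animals as replicates. Expect overlapping bands a few tens of micrometers apart, so color cannot date an individual neuron.
5. Run the two 5 kb vectors together, which should give no offset. Also reverse the colors in the unequal pair, because deeper cells are generally dimmer.
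6. Pilot the pair first, since the evidence is limited and no formula converts length into depth.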